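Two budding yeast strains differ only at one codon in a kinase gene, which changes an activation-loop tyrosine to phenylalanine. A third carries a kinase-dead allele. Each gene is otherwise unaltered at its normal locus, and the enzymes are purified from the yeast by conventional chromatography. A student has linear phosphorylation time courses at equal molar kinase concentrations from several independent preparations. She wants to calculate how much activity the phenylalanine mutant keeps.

Each measured slope is the sum of the kinase's own activity and background, including any contaminating enzymes. With kinase concentration E, background B, and activities per mole a for wild type and m for the mutant, the slopes are B + Ea, B + Em and, for the dead enzyme, B.

Subtracting removes B, and dividing removes E:

(mutant slope − dead slope) / (wild-type slope − dead slope) = m/a.

Had these been fusion proteins, each activity would carry an extra factor for its tag. Those factors need not cancel, because GST or MBP can affect a mutant differently from wild type. That is when a second tag and untagged protein are needed. These enzymes come from otherwise unaltered genes and never carried a partner, so there is no extra factor, and the usual ratio answers the question.

The student should calculate it for each matched set of preparations and report the mean and spread. Values consistently near one mean that phenylalanine is tolerated under these assay conditions, while values near zero mean that the tyrosine is required in vitro.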